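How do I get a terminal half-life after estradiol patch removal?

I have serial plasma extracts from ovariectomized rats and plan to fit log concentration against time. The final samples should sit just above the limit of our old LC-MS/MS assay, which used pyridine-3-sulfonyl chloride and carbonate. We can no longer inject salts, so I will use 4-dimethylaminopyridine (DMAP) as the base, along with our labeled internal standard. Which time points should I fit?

Best answer: Fit the quantifiable terminal points, using half-life = −ln(2)/slope with natural logarithms, but first change your base to quinuclidine in acetonitrile. It yields about what carbonate does. DMAP would forfeit over half your signal, probably putting those final samples below the limit, and no internal standard restores that. Even with dansyl chloride it forfeits roughly a third. Its success with the activated aryl fluoride MPDNP-F does not transfer, because each reagent needs its own choice. This ranking is not widely confirmed, so benchmark unnormalized areas against carbonate using matching spikes and desalting.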